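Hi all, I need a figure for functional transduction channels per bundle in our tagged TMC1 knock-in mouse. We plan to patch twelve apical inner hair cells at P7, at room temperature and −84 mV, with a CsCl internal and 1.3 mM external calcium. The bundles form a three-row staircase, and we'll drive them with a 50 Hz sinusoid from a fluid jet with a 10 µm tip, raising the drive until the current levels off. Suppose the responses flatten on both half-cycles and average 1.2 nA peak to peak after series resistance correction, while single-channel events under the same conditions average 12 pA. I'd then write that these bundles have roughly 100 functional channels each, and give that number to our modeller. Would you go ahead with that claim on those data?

The division gives 1.2 nA over 12 pA, or 100, so what matters is whether the numerator represents all the working channels and the denominator represents one.

My first concern is incomplete recruitment. Inner hair cell stereocilia are loosely coupled, and a stiff probe can engage a staircase unevenly. But a 10 µm fluid jet is about as wide as the bundle and doesn't depend on contact, and the drive is raised until the current levels off. Flattening on both half-cycles indicates that I'm going from essentially closed to maximally open, so peak to peak is the right measure and includes the resting current.

Could adaptation trim the peak? A sinusoid rises more slowly than a step, but saturating drive should largely overcome that. A maximum open probability slightly below one would cause only a modest undercount. Could the plateau be a clamp artefact? With an assumed residual resistance of 3 MΩ, the error is under 4 mV out of 84, and the currents are corrected anyway. Caesium and a steady negative holding potential leave little room for voltage-gated currents to contribute.

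As for the denominator, calcium block, voltage, temperature and cochlear position can all affect unitary current, and so might the tag. But the events come from the same conditions, so I'm not borrowing a mismatched value. Assuming reversal near zero, 12 pA is about 140 pS, which is plausible for this channel. With a typical figure of around 50 tip links, I get about two channels per link, which is also sensible and doesn't suggest extensive dissection damage. Some tagged TMC1 may not conduct, but the claim concerns functional channels and makes no count of protein.

I'd go ahead, with good confidence at the precision that "roughly" implies. I'd give the modeller roughly 100 functional channels per bundle for P7 apical inner hair cells of this knock-in under these recording conditions.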